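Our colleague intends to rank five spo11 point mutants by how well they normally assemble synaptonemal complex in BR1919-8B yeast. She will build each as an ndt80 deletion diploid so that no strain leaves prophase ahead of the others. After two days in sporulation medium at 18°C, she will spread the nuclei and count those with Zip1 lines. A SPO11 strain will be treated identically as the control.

The deletion should go, because it changes what she is counting. This arrest gives some severe hypomorphs, normally almost without synapsis, Zip1 lines in nearly all prophase nuclei. In practice other alleles gain little, so the gaps become distorted and the order might too. Her control synapses fully regardless and cannot expose this. The recommended alternative, whose ranking accuracy has yet to be tested against arrest, matches stages roughly by staining. She should harvest NDT80 diploids after 30 hours at 18°C and score Zip1 in at least 100 Red1-positive nuclei per strain.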